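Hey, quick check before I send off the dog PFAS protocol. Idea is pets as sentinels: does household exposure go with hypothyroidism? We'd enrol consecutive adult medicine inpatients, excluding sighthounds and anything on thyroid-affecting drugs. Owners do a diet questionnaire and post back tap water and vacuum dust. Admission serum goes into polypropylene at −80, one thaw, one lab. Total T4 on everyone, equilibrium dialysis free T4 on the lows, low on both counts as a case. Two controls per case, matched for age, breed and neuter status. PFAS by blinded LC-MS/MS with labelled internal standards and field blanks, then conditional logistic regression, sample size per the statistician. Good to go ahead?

Several materials could disturb the exposure measurement. Fluoropolymer components can contribute PFAS, but field blanks should reveal that. Polypropylene can adsorb longer-chain compounds from water, although serum proteins largely keep them in solution, and losses from posted water should be similar for cases and controls. Labelled standards address matrix suppression, and one thaw is unlikely to harm either PFAS or T4.

PFAS might also displace T4 from carrier proteins, lowering total T4 without thyroid failure. Requiring low free T4 by equilibrium dialysis largely answers that concern, while the breed and drug exclusions remove two other causes of misleading lows.

Taking the serum at admission is harder to defend, because it captures dogs when they are ill. Systemic illness suppresses the thyroid axis and alters hormone binding and metabolism. Dialysis free T4 resists this better than total T4, but it also falls in severe disease, although studies disagree widely on how often it is low in sick dogs with low total T4. Since true hypothyroidism is uncommon and rarely requires admission, many dogs that are low on both tests could have healthy thyroids. Matching on age, breed and neuter status would still leave sicker dogs being compared with less sick ones.

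This could do more than dilute an association. Many PFAS circulate bound to albumin, so protein loss through the gut or kidney can lower serum PFAS alongside T4, while impaired renal clearance may raise some compounds. Illness could therefore create, hide or reverse the relationship.

The case definition is very likely to mislead, so one change is warranted before submission. Treat admission lows as provisional, and count them as cases only if retesting several weeks after recovery shows persistently low free T4 with raised canine TSH. This will miss the hypothyroid dogs with normal TSH, roughly a quarter to a third, and slow recruitment, but the remaining cases should have the disease the study is about.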